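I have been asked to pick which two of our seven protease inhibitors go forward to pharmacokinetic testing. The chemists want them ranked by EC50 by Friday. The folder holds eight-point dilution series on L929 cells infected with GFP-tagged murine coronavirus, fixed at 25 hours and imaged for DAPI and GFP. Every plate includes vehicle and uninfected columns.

My ranking depends on the infection score underneath it. At 25 hours, dying syncytia may have lost GFP without detaching. Calling them uninfected could depress my vehicle baseline and shift the EC50s.

Before fitting anything, I'll identify tight nuclear clusters from DAPI alone, checking against hand-marked syncytia and equally dense uninfected wells. I'll tabulate cluster count and area, GFP area and cell number. Then I'll fit the fraction of nuclei in either mask, counting each once. I don't know how large the bias is, so I'll compare that ranking with the GFP-only one.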